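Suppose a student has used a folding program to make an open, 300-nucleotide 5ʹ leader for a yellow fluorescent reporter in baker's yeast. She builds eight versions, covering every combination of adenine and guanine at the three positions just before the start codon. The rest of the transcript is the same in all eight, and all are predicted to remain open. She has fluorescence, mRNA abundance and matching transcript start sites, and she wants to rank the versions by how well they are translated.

Numbers like hers arise from two processes. The cell maintains some amount of message, and ribosomes initiate on each message at some rate. Fluorescence reflects both, so we subtract the signal of untagged cells and divide by reporter mRNA.

You may wonder about her computer-designed leader. Selecting against base pairs can enrich cytosine-rich motifs that dampen initiation. That misleads us when we compare short and long pieces of such a sequence, because the number of motifs grows with the length.

Here every leader is 300 nucleotides long, and only three purine positions vary. Any cytosine-rich motifs are present equally in all eight, as is the sequence beside the cap. They might lower the output of the whole set, but their number cannot explain a difference within it.

She should therefore make the ordinary comparison. Calculate fluorescence per mRNA for each biological replicate, divide by the mean for one reference version, and rank the eight with confidence intervals. Reproducible differences can be attributed to start codon context in this leader.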